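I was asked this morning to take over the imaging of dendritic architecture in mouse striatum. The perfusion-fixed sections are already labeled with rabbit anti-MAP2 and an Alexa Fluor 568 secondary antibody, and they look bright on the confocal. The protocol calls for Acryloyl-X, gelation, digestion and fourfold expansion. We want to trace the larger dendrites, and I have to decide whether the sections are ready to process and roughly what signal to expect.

The question is whether the molecule carrying my dye will attach to the gel. Acryloyl-X works through amines, so trouble arises with a lysine-poor probe such as wheat germ agglutinin, which can stain brightly and then largely wash out. For that lectin I would use the biotinylated form, bind acrylamide-modified streptavidin before gelation and add a biotin-coupled fluorophore after digestion. I would also test it first, since labs have had mixed results.

My dye, though, is on a secondary antibody. Antibodies have plenty of lysines and generally anchor adequately with Acryloyl-X alone, so there is no reason to restain or buy anything. I will anchor, gel, digest and expand as written.

For planning, fourfold expansion spreads the label through 64 times the volume. Typical antibody retention of about half is a reasonable assumption here, giving a volume-averaged intensity near 0.5/64, or 1/128 of the original. That is only a rough guide, so I will check it on the first expanded gel, set the exposure there and get on with tracing.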